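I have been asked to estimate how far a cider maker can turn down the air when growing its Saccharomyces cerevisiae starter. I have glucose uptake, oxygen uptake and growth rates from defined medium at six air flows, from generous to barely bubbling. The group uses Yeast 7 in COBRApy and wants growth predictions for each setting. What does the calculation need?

First I must set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for every air flow. This mitochondrial aspartate transport reaction lacks known support and permits a loop that inflates growth when glucose uptake is high relative to oxygen. Entering both uptakes leaves that loop open, so I could recommend too little air. Then I will fix both measured rates and maximize growth, with and without the block. If only the low-air predictions stay high, I will hold growth at its optimum, minimize total absolute flux and trace surviving loops before touching ATP maintenance.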